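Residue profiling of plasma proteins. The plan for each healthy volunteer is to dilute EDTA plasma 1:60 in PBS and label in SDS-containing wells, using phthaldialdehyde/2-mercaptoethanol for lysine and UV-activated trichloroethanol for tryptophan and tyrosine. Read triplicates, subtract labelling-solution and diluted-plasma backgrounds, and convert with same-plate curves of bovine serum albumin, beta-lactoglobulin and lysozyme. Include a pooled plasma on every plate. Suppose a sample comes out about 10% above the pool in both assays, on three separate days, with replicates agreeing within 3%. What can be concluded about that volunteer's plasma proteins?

These assays are calibrated on purified proteins, where protein supplies all the reactive groups, so let's see how nearly plasma meets that condition. At roughly 70 g/L protein, we have about 40 mM lysine residues against about 3 mM free amino acids. Those also react with phthaldialdehyde, and our blanks won't remove them, but the pool contains them too. They would have to more than double to add 10%. Free tryptophan and tyrosine total roughly 0.1 mM against some 20 mM in protein, so they cannot explain the second assay's rise.

Could pigments or differing protein responses mislead us? Sixtyfold dilution and SDS reduce those effects, and comparing plasma with plasma cancels most calibration bias. An interferent raising both chemistries equally is unlikely.

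Now we divide one signal by the other, and the ratio is unchanged. That is what we expect from simply having more protein per millilitre.

We can conclude that this sample has about 10% more of the measured residues, most likely because total protein is about 10% higher, with no evidence of altered composition. That fits healthy variation, including hydration or posture at collection. A biuret measurement would confirm it, and a fresh draw would show whether it persists.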